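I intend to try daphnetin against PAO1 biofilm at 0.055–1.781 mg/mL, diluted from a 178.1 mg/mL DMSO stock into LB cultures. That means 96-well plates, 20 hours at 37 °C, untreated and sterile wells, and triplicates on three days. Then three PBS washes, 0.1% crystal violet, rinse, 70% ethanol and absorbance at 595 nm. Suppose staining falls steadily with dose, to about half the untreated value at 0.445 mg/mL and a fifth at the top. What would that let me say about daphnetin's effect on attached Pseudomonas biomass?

If your conclusion proved wrong despite good untreated and sterile wells, the unseen step would be the addition of DMSO, which rises with the drug. Your stock gives 1% at the top dose, but only 0.25% at 0.445 mg/mL and about 0.03% at the bottom. To explain the curve, 0.25% DMSO would have to halve the biofilm and 1% remove four fifths. PAO1 generally tolerates these levels well. A modest contribution at the top is possible, but effects that large are unlikely. Matching DMSO across wells is a cheap way to refine the numbers.

I would also consider whether daphnetin distorts the stain, since it could precipitate or form coloured oxidation products at high concentration. Three washes should remove most of it, however, and any residue would tend to add absorbance and understate the decline.

Finally, these doses reach 10 mM and may well inhibit growth, especially at the top. That would be one reason for there being less attached material, so it would leave your measurement valid while limiting claims about mechanism.

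You could say that daphnetin, present during growth, reduces attached PAO1 biomass in a dose-dependent way, with crystal violet staining down about 50% at 0.445 mg/mL and 80% at 1.781 mg/mL relative to untreated wells. The solvent is unlikely to account for that. Claiming a biofilm-specific action would need parallel growth measurements, and claiming removal of established biofilm would need treatment after it had formed.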